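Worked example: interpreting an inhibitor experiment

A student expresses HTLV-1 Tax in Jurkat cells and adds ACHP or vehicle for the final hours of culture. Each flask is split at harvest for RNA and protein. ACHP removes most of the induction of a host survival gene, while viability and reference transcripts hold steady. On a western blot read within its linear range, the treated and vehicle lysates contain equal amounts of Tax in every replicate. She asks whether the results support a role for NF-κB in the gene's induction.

They do, and the ordinary comparison with vehicle is appropriate.

Experiments of this kind become ambiguous when inhibition also lowers Tax protein. That can happen in T cells because NF-κB activity helps stabilize Tax, and a target may then decline merely for lack of its inducer. The effect is not found consistently across laboratories, which is why you should look at the protein in your own samples. This student has that information already. Tax was equal in the very flasks that supplied the RNA, at the same harvest, on an unsaturated blot. Tax loss therefore cannot explain her result, and a plasmid titration is unnecessary.

She should normalize the target to her reference transcripts and calculate fold changes over the corresponding empty-vector controls. The share of induction remaining is (fold change with ACHP − 1)/(fold change with vehicle − 1), reported with its variation across biological replicates.

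She can conclude that IKK2 inhibition reduced induction at unchanged Tax abundance. Subject to the usual limits of drug specificity, this supports NF-κB acting downstream of Tax.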